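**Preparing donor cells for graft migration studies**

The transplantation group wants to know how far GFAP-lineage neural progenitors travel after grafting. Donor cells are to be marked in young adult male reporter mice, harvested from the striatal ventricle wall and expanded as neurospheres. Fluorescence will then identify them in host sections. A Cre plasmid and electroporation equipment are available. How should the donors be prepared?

1. Use hGFAP-CreERT2 reporter donors, accepting labeling throughout the niche. Electroporation misses this wall's sphere-forming cells with GFAP, Nestin or CAG promoters, so the expanded graft would be essentially unlabeled.
2. Give two tamoxifen gavages in 9:1 corn oil:ethanol at the approved dose to activate Cre.
3. Dissociate the wall after seven days. To expand founders, culture with 20 ng/ml EGF, feeding weekly with EGF and 2% B27.
4. Passage at two weeks to expose transient clusters, then collect full-sized fluorescent spheres for grafting.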